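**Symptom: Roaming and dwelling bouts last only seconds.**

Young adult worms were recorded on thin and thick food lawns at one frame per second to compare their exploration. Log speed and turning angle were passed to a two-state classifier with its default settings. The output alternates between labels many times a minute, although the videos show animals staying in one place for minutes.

**Likely cause:** If the classifier is a Gaussian hidden Markov model, single outliers can force switches. Taking logs does not prevent this.

**Fix:** Change to Student's t emissions with five degrees of freedom. Pool covariance across states and hold switching at 1/86,400 per frame until convergence, then run one unconstrained pass. Drop turning angle, which is unreliable at low speed, and flag negative dot products between successive velocities as reversals. Include acceleration, whose correlation with speed marks dwelling.

**Check:** Refitting time-shuffled frames should leave one dominant state. Report how durations change with the penalty.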